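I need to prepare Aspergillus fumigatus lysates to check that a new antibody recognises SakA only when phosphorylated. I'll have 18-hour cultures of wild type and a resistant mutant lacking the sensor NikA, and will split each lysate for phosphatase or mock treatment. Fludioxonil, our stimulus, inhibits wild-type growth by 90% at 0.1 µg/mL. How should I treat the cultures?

A strain missing one input, assayed downstream, gives me pause, because a second input can maintain the signal and make the first look unimportant. At a hundred times the growth-inhibiting dose, fludioxonil does partly bypass NikA, so a test of sensor dependence would need titration.

But that error requires me to attribute the signal to a route, and I'm only comparing two halves of one lysate. Phosphatase removes the phosphate however it arrived.

I'll use the customary 10 µg/mL for 15 minutes. The mutant may well give a band, which is equally usable. A phosphospecific antibody should lose its signal after phosphatase treatment, while total SakA stays unchanged.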